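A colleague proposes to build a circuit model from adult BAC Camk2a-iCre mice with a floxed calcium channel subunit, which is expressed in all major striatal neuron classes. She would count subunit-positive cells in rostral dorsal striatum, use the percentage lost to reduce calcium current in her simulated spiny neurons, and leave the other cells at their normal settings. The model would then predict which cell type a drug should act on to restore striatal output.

The normal settings for cholinergic interneurons need to change. This driver recombines in around 80% of them, so most should lose the subunit too. They form less than 2% of striatal neurons and will barely register in her overall count, yet they influence the surrounding circuit widely. The model would assign their contribution to spiny neurons and could recommend the wrong drug target.

She should stain matched sections from mutants and Cre-negative littermates for choline acetyltransferase (ChAT) along with the subunit, and obtain a separate density per square millimeter for each. She should then calculate subunit loss within ChAT-positive cells and within the remaining cells. If ChAT density is preserved, the affected interneurons belong in the simulation as living cells that lack the subunit.

With those values, she can simulate loss in spiny neurons, in interneurons and in both, using the last to represent her mice. I recommend revising the model this way and testing the favored population with a more selective deletion before choosing a drug target.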